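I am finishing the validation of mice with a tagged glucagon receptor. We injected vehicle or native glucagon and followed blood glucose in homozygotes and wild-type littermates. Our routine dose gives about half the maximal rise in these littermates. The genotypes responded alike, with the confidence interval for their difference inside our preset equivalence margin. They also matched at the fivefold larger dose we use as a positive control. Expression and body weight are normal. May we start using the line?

Yes, go ahead. Matching responses are misleading when every dose is so large that even a less sensitive receptor reaches the plateau. Your routine dose produces about half the wild-type maximum, where a change in potency would show, and you used the hormone the animals make themselves.

To see this, take response = maximum × dose/(dose + ED50), with ED50 as the half-maximal dose. At your dose, a fivefold potency loss would lower the response from a half to a sixth of maximum. Your agreement is therefore informative, and further titration is unnecessary.

Write it up in the ordinary way. Plot each animal's glucose change from baseline for vehicle and both doses. Report the genotype-by-dose interaction, along with the confidence intervals and your preset margin, since those support the claim of equivalence. State where the routine dose sits on the wild-type curve, and include the expression and weight data. Describe the line as having a normal glycemic response to glucagon within that margin, and begin your experiments.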